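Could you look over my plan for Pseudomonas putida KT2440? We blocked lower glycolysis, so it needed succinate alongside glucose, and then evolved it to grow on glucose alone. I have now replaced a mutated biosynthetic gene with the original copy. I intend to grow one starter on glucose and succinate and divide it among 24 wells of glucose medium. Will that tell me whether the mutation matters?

Change the starter medium first. Your strain may be a single mutation from using glucose well again, particularly if the evolved allele simply removed feedback inhibition. With glucose present, those mutants can outgrow their neighbors even though succinate supports everyone. All 24 wells would inherit them and could agree on the wrong answer.

Try succinate with glycerol or fructose, which enter above the block by other routes. I know of no validation in your organism, and either might favor the same bypass. Test them side by side, choosing the medium in which both strains grow, the parent keeps its phenotype and later escape is rarest. Leave glucose out of recovery plates and stocks too.

Then raise about eight starters from separate verified colonies, with matching parental cultures. Wash three times without carbon, inoculate glucose medium at OD600 0.01, and include supplemented viability wells. Inspect individual curves for five days or longer.

A growing parent beside viable, flat revertants argues that the mutation is needed. Before believing any revertant growth, sequence the entire gene. If that is unchanged, retest isolates and sequence their genomes.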